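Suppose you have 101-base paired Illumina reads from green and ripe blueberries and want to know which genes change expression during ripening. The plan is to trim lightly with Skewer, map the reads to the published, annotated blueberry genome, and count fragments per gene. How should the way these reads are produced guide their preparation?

Start with sampling. A library is a draw of fragments from the fruit's RNA, so a gene's expected count is Np, where N is the number of mapped fragments and p is that gene's share. Relative sampling error is about 1/√(Np), which falls as N rises.

Next, N equals the fragments retained multiplied by the fraction that map. Base quality tends to decline along a read, but an aligner can place a read despite a few errors. Strict trimming therefore discards usable fragments, and N falls even if the mapping percentage improves.

This argument does not carry over to every de novo assembly. When SOAPdenovo-Trans assembles such blueberry reads at k = 25, light trimming retains more of them yet recovers about half as many conserved BUSCO genes as strict trimming. That job calls for error correction and strict Trimmomatic filtering.

Here, however, the reads go to an existing genome, so there is no assembly from which genes could be lost. Remove adapters and trim lightly with Skewer, map the pairs, and count as planned.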